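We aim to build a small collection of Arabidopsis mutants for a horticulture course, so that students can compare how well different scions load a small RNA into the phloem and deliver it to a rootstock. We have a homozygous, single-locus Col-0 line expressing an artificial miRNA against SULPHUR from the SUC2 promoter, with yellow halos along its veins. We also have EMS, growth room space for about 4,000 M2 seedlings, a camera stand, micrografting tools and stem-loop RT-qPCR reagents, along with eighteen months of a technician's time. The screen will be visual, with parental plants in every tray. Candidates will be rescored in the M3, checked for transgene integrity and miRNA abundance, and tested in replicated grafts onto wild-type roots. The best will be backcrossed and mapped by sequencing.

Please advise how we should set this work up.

The halo and the trait you want to teach are some distance apart. Yellowing shows that the miRNA is made in companion cells, spreads into nearby mesophyll and silences SULPHUR there. Delivery to a rootstock requires entry into sieve elements, transport across the union and accumulation to a measurable level. A mutant could alter either route while sparing the other, so you risk collecting attractive leaf phenotypes that all deliver alike.

I am less worried about the usual screening problems. Parental plants and M3 rescoring should remove environmental effects, and your transgene and abundance checks should expose damaged constructs and biogenesis mutants, which will probably be common. Four thousand M2 seedlings will not saturate the screen, but a teaching collection does not need that.

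What nothing here establishes is that the parental line delivers enough miRNA for you to measure a reduction. I think some will arrive, since SUC2 drives expression in the right cells. However, roots offer no yellowing to score, so everything rests on stem-loop RT-qPCR from very little tissue. If the parent sits near background, every poor exporter will look the same, and you would discover this about a year in.

I would therefore graft the parent onto wild-type roots while the M1 grows, alongside wild-type self-grafts, discarding any plants whose scions have rooted. Sow the M2 only if the root signal is reproducible and roughly tenfold above background, pooling roots if necessary. Then choose mutants for mapping by their root-to-scion miRNA ratio, grafting candidates with both wider and narrower halos. Lines that simply make less miRNA can still serve the course, but only those with an altered ratio should be presented as possible transport mutants.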